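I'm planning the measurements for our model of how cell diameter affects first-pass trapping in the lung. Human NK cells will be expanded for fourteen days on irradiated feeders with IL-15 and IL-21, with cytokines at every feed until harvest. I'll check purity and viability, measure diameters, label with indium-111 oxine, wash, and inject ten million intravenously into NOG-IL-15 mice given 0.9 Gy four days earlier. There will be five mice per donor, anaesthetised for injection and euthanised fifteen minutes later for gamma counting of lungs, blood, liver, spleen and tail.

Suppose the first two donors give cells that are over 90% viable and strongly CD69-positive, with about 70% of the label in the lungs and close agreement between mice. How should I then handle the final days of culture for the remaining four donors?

Cells fed IL-15 and IL-21 until harvest should be large and activated, so strong CD69 staining and heavy lung retention would not surprise me. Viability above 90% makes dead cells an unlikely explanation for 70% of the label. Free indium would tend to circulate on transferrin, and your tail counts will expose poor injections. Fifteen minutes also leaves little time for the host's IL-15 to change the cells. I would believe the measurement.

What it would not yet show is an effect of diameter. Close agreement between mice tells you that the assay is repeatable, but each donor still supplies just one size distribution and one lung fraction. Four more donors grown identically may land in almost the same place, leaving your model with little from which to estimate a slope. Any differences that did appear could reflect other properties of the donors.

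The tempting response is to withdraw cytokines for the last few days so that the cells shrink. However, resting can also change integrin activity, stiffness and survival, all of which can affect retention in lung capillaries. If trapping fell, you could not assign the fall to diameter. Resting only the later donors would also confound culture with donor, and splitting each culture into rested and fed halves would fix only that second problem.

Expanded NK cultures usually contain a fair spread of sizes, which offers a cleaner comparison among cells with the same donor and cytokine history. Size will still track cell cycle and perhaps activation to some degree, but I expect much less confounding than with withdrawal. I am fairly sure of that advantage, though less sure how wide a separation you can achieve.

I would therefore keep cytokines at every feed through day fourteen for all four donors, and obtain the size contrast at harvest. Separate each harvest into smaller and larger cells by elutriation or gentle scatter sorting, and divide the five mice two and three, alternating between donors. Measure each fraction's diameters after labelling, and check that it is free of clumps just before injection.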